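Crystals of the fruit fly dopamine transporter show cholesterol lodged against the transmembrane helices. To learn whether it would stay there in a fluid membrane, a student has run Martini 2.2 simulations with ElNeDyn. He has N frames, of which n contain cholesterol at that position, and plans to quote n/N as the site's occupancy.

The count pools every shape the site adopted. With only backbone beads networked, a lining tyrosine can point into the lipids while the fold looks sound.

1. Label frames by x, the distance from a bulky residue's terminal bead to a core backbone bead. Those near the mapped crystal value x₀ are "in", and those with the residue exposed are "out".
2. Splitting the count gives n = N_in·p_in + N_out·p_out, where each p is that group's occupancy.
3. If experimental structures and atomistic simulations support only "in", then n/N is biased by (N_out/N)(p_out − p_in). Longer sampling merely makes the biased value more precise.
4. When the two occupancies differ, or N_in is too small to compare them, suppress the artificial state with V = ½k(x − x₀)². Equipartition suggests starting at k ≈ RT/σ², with σ the atomistic spread of x.
5. The outward state is suppressed only while V acts. Therefore restart inward and keep it active for the entire run, production included.

Calibrate against x alone, quote both occupancies, and verify that other sites are nearly unaffected. Evidence beyond this family is lacking, so repeat the diagnosis for other proteins.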